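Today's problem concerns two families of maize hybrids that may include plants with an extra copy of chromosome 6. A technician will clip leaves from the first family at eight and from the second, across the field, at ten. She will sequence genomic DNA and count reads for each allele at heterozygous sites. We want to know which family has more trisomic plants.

The standard approach is to read allele ratios at face value, ignoring when each leaf was clipped, and its flaw appears when those ratios come from RNA. In field maize leaves, the relative expression of two alleles varies with collection order at hundreds of genes. For an expression comparison, you would have to interleave the families and put order in the model.

But look at what she is sequencing. It is genomic DNA. A plant's inherited chromosome count is the same at ten as at eight, whichever side of the field it stands on. That flaw has no way into this measurement.

So apply the ordinary filters for quality, depth and reference bias. At each heterozygous site, divide one allele's reads by the total. With two copies, the fractions cluster around one half. With three, they cluster around one third and two thirds, and the chromosome's relative depth rises by about half. Classify each plant, then compare the families' proportions, for example with Fisher's exact test. The technician can keep her schedule, and we analyse the counts as usual.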